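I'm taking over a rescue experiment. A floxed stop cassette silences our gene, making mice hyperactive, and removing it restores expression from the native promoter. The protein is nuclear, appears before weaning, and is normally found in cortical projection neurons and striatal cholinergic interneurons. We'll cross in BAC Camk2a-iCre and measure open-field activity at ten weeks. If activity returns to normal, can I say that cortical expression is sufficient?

"Sufficient" means that the gene came back there and nowhere else that matters, and my only ground for that is what the driver is supposed to do. But excision can't be undone. Its extent reflects every cell that ever made enough Cre, including small populations that nobody would spot in a general survey. Adult CaMKIIα staining wouldn't settle it.

The small population here is the cholinergic interneurons. If they lose the cassette, their own promoter will switch the gene back on, and I might give cortex the credit for their recovery.

This driver is known to recombine in approximately 80% of them in the striatum. In an ordinary knockout, it can remove a protein specific to those cells from 80–90% of positive nuclei while leaving the neurons alive. My cassette may recombine at a different rate, so I should suspect broad restoration and measure it. Normal activity would show only that restoration somewhere in the driver's range is enough.

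I'll co-stain for the protein and choline acetyltransferase in rescued, unrescued and wild-type mice, scoring both the density of cholinergic cells and the fraction with protein. If expression returns there, I'll remove the cassette with cortical viral Cre instead, and claim sufficiency only if activity normalizes while the striatum stays negative.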